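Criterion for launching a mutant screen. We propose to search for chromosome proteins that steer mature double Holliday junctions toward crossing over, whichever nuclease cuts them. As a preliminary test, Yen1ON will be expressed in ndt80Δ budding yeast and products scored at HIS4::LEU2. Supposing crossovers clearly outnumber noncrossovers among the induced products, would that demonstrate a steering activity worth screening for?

That outcome would not justify the screen. Persistent DNA breakage during arrest produces this Yen1ON skew, so our hits might merely make fewer breaks.

We will check for product accumulation without inducer. If it continues, we will allow junctions to form, disable breakage by Rec104 anchor-away, and express Yen1ON an hour afterward. A parallel culture will keep making breaks, and each condition will have its own uninduced control for subtraction. We expect roughly equal crossover and noncrossover gains after shutdown. The screen will proceed only if a crossover excess remains there.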